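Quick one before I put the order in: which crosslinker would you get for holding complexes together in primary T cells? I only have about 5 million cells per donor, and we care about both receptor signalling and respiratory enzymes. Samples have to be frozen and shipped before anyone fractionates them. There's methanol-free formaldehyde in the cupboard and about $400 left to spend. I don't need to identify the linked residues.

I'd order DSP and some anhydrous DMSO, which should fit comfortably within $400. DSP enters cells and mitochondria, holds through freezing, and is cleaved by reduction before digestion. Your formaldehyde is a good alternative for very brief signalling events because it acts faster. However, even at doses that hold cytosolic and plasma membrane complexes, matrix-facing ones such as Complex I can fall apart in SDS, probably because too few links form. DSP isn't guaranteed to hold them either, so check each compartment.

1. Wash the cells twice in protein-free PBS, since serum and amino acids consume the reagent, and resuspend 5 million in 0.5 mL in a low-binding tube.

2. Stimulate if needed, then add DSP to 1 mM from a fresh 50 mM stock. Leave for 30 minutes at room temperature, or two hours on ice if you need to slow further signalling. Let the vial warm before opening, as moisture destroys DSP.

3. Quench with 50 mM Tris, pH 7.5, for 15 minutes, then wash once in cold PBS with phosphatase inhibitors.

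4. Snap-freeze the drained pellet, store at minus 80 °C and ship on dry ice. Tell the receiving lab to keep DTT, TCEP and mercaptoethanol out of every buffer until after fractionation.

Before using study donors, compare 0.5 and 1 mM DSP, 1% formaldehyde for 10 minutes, and no crosslinker on spare cells, including the freezing step. Blot for CD3 zeta and respiratory subunits such as NDUFS3 (Complex I) and ATP5A on a nonreducing gel without boiling. Pick the mildest treatment that shifts all three upwards relative to the control without losing them to the pellet. If only the signalling complexes hold, use light crosslinking with digitonin extraction and native separation, where respiratory complexes survive unaided.

Material is likely to be your tightest limit. Five million resting T cells may yield only 100 to 200 µg of protein, so keep to one crosslinking condition per donor and confirm the receiving lab's minimum load before collecting.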